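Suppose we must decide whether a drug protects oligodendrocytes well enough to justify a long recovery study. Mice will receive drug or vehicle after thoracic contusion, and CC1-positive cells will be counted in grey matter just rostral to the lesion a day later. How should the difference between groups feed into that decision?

A count includes everything that stains. In sham grey matter, C = O, the oligodendrocytes. One day after contusion, nearby neurons stain too, giving C = O + N. The drug effect is therefore ΔC = ΔO + ΔN, and extra labelled neurons can mimic oligodendrocyte protection. Subtracting shams cannot remove N, which they lack.

Neurons have no SOX10, so requiring it with a non-mouse antibody should, in principle, eliminate N. If signal remains when CC1 is omitted, that count establishes lineage only. Base the decision on confirmed cells, or use white matter and declare grey matter unresolved.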